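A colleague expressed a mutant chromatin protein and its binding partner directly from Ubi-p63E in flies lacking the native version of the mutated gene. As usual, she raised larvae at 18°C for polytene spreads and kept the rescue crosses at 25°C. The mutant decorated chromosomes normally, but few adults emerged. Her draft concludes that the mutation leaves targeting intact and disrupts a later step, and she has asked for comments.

The amount of protein made from a Ubi-p63E transgene can be higher in animals reared at 18°C than in those reared at 25°C. The draft assumes a single dose, but the stained larvae may have had enough extra protein to conceal weak binding. A constitutive promoter does not guarantee constant abundance, and the familiar weakening of GAL4/UAS in the cold points the wrong way here.

The essential revision is to obtain localization and rescue at one temperature, with mutant and control transgenes at equal copy number. Spreads from 25°C larvae would do. If binding fails there, poor targeting could explain the poor rescue.

She should also measure the dose:

1. Raise the same genotype at both temperatures, and prepare extracts matching the sex, stage and tissue of her assays.
2. Blot for the protein and its partner, including wild-type animals to show the native level. Cooling could add to existing overexpression. The partner is no safeguard, since a stabilizing partner on the same promoter may push the level higher still.
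3. Read the bands against a twofold dilution series and calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C).
4. Repeat with independent rearings. A confidence interval for log R wholly above zero supports an increase, whereas R near one makes dosage an unlikely explanation.
5. If she needs the cause, measure transgene RNA, test an unrelated reporter with the same promoter and site, and blot again without the partner transgene.

The evidence for this effect is narrow. It covers MSL1 and MSL2 expressed together in females at 86Fb, with size and mechanism unsettled, and says nothing about other promoters. Her blot will show whether her construct behaves likewise. Until the matched spreads are done, she should hold back the claim that targeting is intact.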